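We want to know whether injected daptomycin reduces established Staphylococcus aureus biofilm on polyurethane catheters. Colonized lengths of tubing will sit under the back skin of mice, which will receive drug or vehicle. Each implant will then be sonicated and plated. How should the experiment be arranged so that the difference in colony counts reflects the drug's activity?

Begin with where the colonies come from. Sonication releases bacteria from both the outer wall and the lumen. Under the skin, however, nothing flows through a tube, and tissue and immune cells plug it, probably restricting drug entry.

Suppose a fraction f of the population is fully sheltered, while treatment leaves a fraction s of the rest. Then:

Treated count / control count = f + (1 − f)s.

Even when s is zero, the log reduction cannot exceed −log10(f). If half the bacteria are sheltered, a perfect drug scores only 0.3 log, which is easily lost in variation between mice.

The design must therefore shrink f. Split 0.5 to 1 cm pieces lengthwise before inoculating them, and implant each with its opened lumen facing down against the tissue, in both groups. Average log10 CFU within each mouse, then subtract the treated group mean from the control mean.

This model is idealized, and evidence on the real gain is limited. Check it by piloting intact and opened pieces with a drug expected to work.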